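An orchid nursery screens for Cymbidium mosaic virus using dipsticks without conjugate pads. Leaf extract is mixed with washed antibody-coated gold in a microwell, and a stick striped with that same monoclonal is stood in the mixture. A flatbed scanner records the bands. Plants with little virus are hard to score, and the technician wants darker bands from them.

**1. What is the customary fix, and why might it fail?**

People add gold or coat it more heavily. Either may cover the virus's capture sites before it reaches the band, despite washing and repeated epitopes.

**2. What should the technician do?**

She should vary both together. After finding the least antibody that prevents salt aggregation, she prepares blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that loading and checks their spectra. She tries each at optical density (OD) 0.5, 1, 2, 4, 6 and 8 with volumes fixed, using duplicate weak and virus-free extracts. She keeps the darkest stable combination with clean blanks, searching further if it is an extreme setting.

**3. Can she predict which direction will help?**

She cannot, because evidence is scant and conflicts between laboratories. Certain assays favor about OD 0.5, and others improve up to a background limit of OD 4–6. She must look for fading with increased detector on her own sticks, then confirm any sensitivity gain with replicated dilutions.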